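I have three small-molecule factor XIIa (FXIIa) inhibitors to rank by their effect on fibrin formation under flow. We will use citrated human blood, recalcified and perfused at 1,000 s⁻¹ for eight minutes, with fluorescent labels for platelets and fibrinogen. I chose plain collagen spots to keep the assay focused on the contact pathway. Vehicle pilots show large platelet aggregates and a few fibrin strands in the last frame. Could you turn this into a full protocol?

The most important change is to add a collagen spot carrying tissue factor (TF) and rank the compounds there. A few late strands leave almost nothing to inhibit. TF is often omitted because it should bypass FXIIa, yet under these conditions fibrin on immobilised TF can still depend partly on FXIIa. Blocking the enzyme can therefore remove more fibrin with TF present.

1. Apply paired 2 µL spots of fibrillar collagen I at 50 µg/mL. After an hour, rinse, overlay the downstream spot with about 500 pM TF, and block.
2. Titrate TF using vehicle and the reference FXIIa blocker corn trypsin inhibitor (CTI). More TF brings fibrin earlier. Aim for most vehicle fibrin to accumulate between minutes four and eight.
3. For every donor, run vehicle, each compound, CTI (40 µg/mL, added at collection), inactivated factor VIIa (1 µM), and the two reference blockers combined.
4. Just before the chamber, mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂.
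5. Image both labels every two minutes and note when fibrin first appears. Set its threshold above the signal from platelet-bound fibrinogen.
6. Calculate Δ = vehicle coverage − inhibited coverage for each donor and surface. Rank by Δ with TF, and compare surfaces using Δ(with TF) − Δ(without TF). Give baselines, and avoid percentages where vehicle coverage approaches background.

Confirm that TF speeds fibrin formation, that inactivated factor VIIa suppresses it, and that the combined blockers beat either alone. Activity on the TF spot does not by itself make a compound unselective.

Support for this approach is limited and results differ among labs, so establish that CTI works in your chamber. If it does nothing, adjust TF before ranking anything. Do not assume the same behaviour with venous shear, soluble TF, denser TF coatings or static plasma.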